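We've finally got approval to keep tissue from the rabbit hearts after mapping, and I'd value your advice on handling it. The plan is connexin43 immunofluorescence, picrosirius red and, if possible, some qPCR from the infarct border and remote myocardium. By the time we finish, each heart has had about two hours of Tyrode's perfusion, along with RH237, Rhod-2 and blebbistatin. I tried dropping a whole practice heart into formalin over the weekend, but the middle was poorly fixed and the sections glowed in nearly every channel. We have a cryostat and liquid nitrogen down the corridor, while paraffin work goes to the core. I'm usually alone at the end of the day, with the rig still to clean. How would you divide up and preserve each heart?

I'd slice each heart fresh and preserve it three ways. Formalin penetrates a whole rabbit heart too slowly, and the glow is probably fixation autofluorescence plus residual dyes and blebbistatin.

Label everything beforehand, and allow about 20 minutes before cleaning the rig. Flush with ice-cold PBS, photograph the heart in its mapping orientation, and cut three transverse slices, 3 to 4 mm thick, through the infarct.

Do the qPCR slice first. Snap-freeze 30 to 50 mg pieces of border and remote myocardium and store at −80 °C, or use RNAlater overnight at 4 °C if fetching nitrogen is awkward. Keep perfusion times matched, since two hours can alter stress genes.

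Put the second slice in a cassette in 20 volumes of neutral buffered formalin for 24 to 48 hours, then into 70% ethanol for the core to embed and stain with picrosirius red.

For connexin43, freeze unfixed border and remote blocks from the third in OCT, using isopentane cooled with nitrogen. Later, cut 8 to 10 µm sections and fix in cold acetone for ten minutes, which should also remove much of the RH237. Use a mouse primary to avoid anti-rabbit background.

Check an unstained, acetone-fixed section in every channel before choosing your secondary, because RH237 emits well into the far red.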